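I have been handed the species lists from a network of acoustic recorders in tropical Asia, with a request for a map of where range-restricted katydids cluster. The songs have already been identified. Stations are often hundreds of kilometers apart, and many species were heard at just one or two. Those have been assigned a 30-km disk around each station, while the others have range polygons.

What does a disk actually tell me? Its 2,827 km² reflects our drawing convention, and the insect could be singing throughout the unmonitored forest beyond. With inverse-area weights it would count 35 times as much as a species covering 100,000 km², so I would largely be mapping our microphones.

I could impose a minimum area of two disks, but that still leaves a ratio of 18. The adjustment has to be on the scale of plausible ranges. I'll give every species 1/(A + c), where A is its mapped area and c starts at 60,000 km², which brings the ratio to 2.5. Then I'll total the weights in equal-area cells.

That starting value is a visual judgment borrowed from ant mapping, so I need to try 0, 5,000, 15,000, 30,000 and 120,000 km² too. I want the lowest value that mostly clears the dots around stations and preserves compact centers already well documented for katydids. My write-up will flag any center that comes and goes with c.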